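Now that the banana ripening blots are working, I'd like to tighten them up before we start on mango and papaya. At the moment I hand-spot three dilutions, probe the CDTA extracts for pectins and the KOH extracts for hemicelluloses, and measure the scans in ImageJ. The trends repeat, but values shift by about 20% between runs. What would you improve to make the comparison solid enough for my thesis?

I would put a dilution series of one pooled reference extract on every membrane and express all results relative to it. A 20% shift between runs is ordinary for hand-spotted blots, and this should remove much of it. Make separate CDTA and KOH pools, and freeze enough single-use aliquots to cover all three fruits.

After that, my priorities would be these:

- Use four or five independent fruits per stage, spotted in triplicate. Average the spots and treat fruit as the replicate, with run as a blocking factor.
- Try every antibody on both extracts of each fruit, unripe and ripe, and drop only consistently negligible combinations. Your current split can miss mannan in ripe banana and mango CDTA extracts, xyloglucan in mango CDTA extracts, and pectin released by KOH. Include LM19 for homogalacturonan, since alkali removes methyl esters.
- Weigh the alcohol-insoluble residue and fix the extraction ratio, for example 10 mg per ml. Destarch it, because starch loss during banana and mango ripening changes how much wall each milligram contains.
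- Expand to five or six twofold dilutions and quantify only within the reference curve's unsaturated range.
- Put every ripening stage on each membrane, keeping antibody lots and development time constant.
- Scan to TIFF with automatic corrections off, then use a fixed ImageJ circle and local background subtraction.

Before moving on, run the same banana extracts on three days. A normalised coefficient of variation around 10 to 15% is a reasonable target. Pilot the dilutions for mango and papaya, match stages by firmness, and report relative epitope signal, comparing within each antibody.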